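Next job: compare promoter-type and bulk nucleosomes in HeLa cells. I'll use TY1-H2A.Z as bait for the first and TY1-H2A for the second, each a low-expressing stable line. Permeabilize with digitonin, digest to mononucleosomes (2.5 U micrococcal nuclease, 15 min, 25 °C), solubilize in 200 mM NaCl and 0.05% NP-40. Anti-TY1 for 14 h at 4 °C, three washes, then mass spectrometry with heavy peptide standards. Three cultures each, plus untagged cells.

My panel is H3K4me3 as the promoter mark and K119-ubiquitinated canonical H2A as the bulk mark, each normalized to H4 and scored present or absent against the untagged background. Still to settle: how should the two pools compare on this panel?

Your bait specifies only one of the two H2A-type histones in each nucleosome. H2A.Z makes up roughly 5% of that family, and mixed H2A/H2A.Z nucleosomes are common in human cells. If, roughly, half your H2A.Z particles contain canonical H2A and 5 to 10% of that is ubiquitinated, you get about 1 to 2.5 modified H2A molecules per hundred H4, against 5 to 10 in bulk. Both should be detectable with heavy standards. To score absent, mixed particles would have to be rare enough to disappear into the untagged background. Low bait expression and complete digestion will not achieve that.

The overlap also runs the other way. Many H3K4me3 nucleosomes contain canonical H2A, so that bait samples promoters along with everything else. The mark might occupy roughly a few tenths of a percent to 1% of bulk H3, and several times more in the H2A.Z pool. A working targeted assay should see both, and your score saturates as soon as each clears background.

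Deubiquitinases could also erode the K119 signal during 14 hours in native extract, since you list no inhibitor. Substantial loss is plausible even in the cold, although erasing the signal would require near-complete removal. Add about 10 mM N-ethylmaleimide from permeabilization onwards so that such loss cannot mimic a biological absence.

Expect both pools to score present for both marks, so the panel as scored will not distinguish them. Use your heavy standards to report amounts per H4 instead. H3K4me3 should be higher with H2A.Z, and ubiquitinated canonical H2A higher with H2A. Measure total canonical H2A too, because much of the latter difference will simply reflect how much H2A each pool contains.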